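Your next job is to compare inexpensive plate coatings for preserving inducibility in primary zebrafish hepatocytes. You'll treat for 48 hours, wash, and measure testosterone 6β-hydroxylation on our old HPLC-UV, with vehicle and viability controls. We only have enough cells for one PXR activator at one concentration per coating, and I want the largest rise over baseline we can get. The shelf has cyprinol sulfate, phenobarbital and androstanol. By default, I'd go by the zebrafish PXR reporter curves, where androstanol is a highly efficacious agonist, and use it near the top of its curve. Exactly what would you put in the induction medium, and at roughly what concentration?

The reporter curves show that androstanol activates the receptor well, but such curves usually come from cell lines with little capacity to clear steroids. To accumulate enzyme over 48 hours, you need the agonist to persist in hepatocytes, which readily oxidize and conjugate them. Androstanol has a free 3-hydroxyl and is an obvious substrate for glucuronidation and sulfation. As an illustration, a clearance of 10 µL per minute per million cells, at half a million cells per mL, would give a half-life of just over two hours. That rate is a guess, but even one severalfold slower would leave much of the incubation underdosed. Adding far more runs into solubility, and coatings that best preserve metabolism would remove the inducer fastest, which could distort your ranking.

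Cyprinol sulfate is a natural zebrafish PXR agonist and is already conjugated, but as a charged bile salt it depends on uptake transporters. These commonly decline in cultured hepatocytes, and the cells are also equipped to export it, so sustained exposure is doubtful there too.

Phenobarbital is much less potent, but it is soluble enough to compensate, enters cells passively and is metabolized slowly. At millimolar concentration, the cells should barely deplete it. Its mammalian action is largely through CAR, which zebrafish lack, but I recall it also activating zebrafish PXR at high concentrations. My choice depends on that recollection, and induction by phenobarbital does vary among fish. Your viability controls cover toxicity, and the wash should remove it well enough to limit interference with testosterone turnover or the UV trace.

I would use sodium phenobarbital at about 1 mM in your usual culture medium, diluted from a fresh aqueous stock, with a matched vehicle and a medium change at 24 hours. Check the final pH, because the stock is alkaline. It may be the weaker agonist in a reporter, but I think losing androstanol to metabolism is the greater risk to getting a rise your HPLC can measure.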